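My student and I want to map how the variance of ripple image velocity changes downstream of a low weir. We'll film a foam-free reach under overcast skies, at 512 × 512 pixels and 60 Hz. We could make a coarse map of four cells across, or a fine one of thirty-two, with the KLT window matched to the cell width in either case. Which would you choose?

Tying the window to the cell means that your map's resolution also decides how much evidence goes into each match. That matters for any texture whose elements look alike and don't keep their form. One element is probably easily mistaken for the next, whereas a large group is much harder to confuse.

Your fine grid gives the tracker just 16 pixels of ripple to go on. False jumps would push the variance upward, and if they were commoner in some places, you would map patches of apparent agitation that really mark where matching is difficult. A modest compromise is no guarantee, since the stock 31-pixel window with three pyramid levels can also leap on bare water.

I'd make the coarse map. Its cells suit a 129 × 129 window, the recommended starting size for footage like yours. Reduce the pyramid to one level so that distant ripples stay out of reach, and add another only if real motion outruns the tracker. Put the forward-backward threshold at about 8 pixels, because a tight one can strip out most tracks. You will lose fine detail, and overlapping windows won't count as independent measurements.

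The size was tuned by eye, so eight cells across may still be possible. Track a brief clip at both 65 and 129 pixels, comparing overlays, isolated spikes and track survival. If 65 brings any more false jumps, keep 129 and the four-cell grid.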